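What cells can do in a test depends partly on how they spent the preceding hours. I've been reading about a yeast gene switch, the ADH2 promoter. It works strongly in cells raised on ethanol, but weakly in minimal-medium cells that turn to ethanol after exhausting glucose, possibly because they can then make little protein. Knowing the present food doesn't tell me the cells' capacity.

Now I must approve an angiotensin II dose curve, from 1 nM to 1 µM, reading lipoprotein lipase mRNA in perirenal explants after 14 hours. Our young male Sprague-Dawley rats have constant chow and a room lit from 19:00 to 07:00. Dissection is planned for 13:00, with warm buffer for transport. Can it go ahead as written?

My culture medium corresponds to the ethanol, and the donor's recent hours to the yeast's earlier diet. For these rats, 13:00 is the middle of the night. The yeast only prompts me to ask about that, since the two share no established mechanism. The answer is a fact about this fat: taken at mid-dark, it shows no detectable suppression. I'd probably get a flat curve and call the hormone inactive.

It doesn't help that the rats will have been eating. The response appears in tissue collected six or twelve hours after lights-on, probably because its relay, phospholipase C β4, is abundant then. With yeast I could choose another promoter, but here I must change the appointment. Six hours into our light phase is 01:00, so I'll request rats fully acclimatised to lights-on at 07:00, then keep the 13:00 dissection, with chow available to the end.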